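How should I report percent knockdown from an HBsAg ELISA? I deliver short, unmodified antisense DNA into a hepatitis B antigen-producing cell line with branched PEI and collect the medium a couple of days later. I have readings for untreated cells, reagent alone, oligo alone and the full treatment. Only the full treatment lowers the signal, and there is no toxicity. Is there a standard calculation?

There is, but its denominator is a condition you haven't run: non-targeting DNA of the same length, complexed with PEI. Together, short DNA and branched PEI can suppress HBsAg secretion although neither does so separately. A completely ineffective sequence could therefore give you exactly the pattern you describe.

First, use your oligo's length to anticipate the background. At 30-40 nucleotides, expect to lose half or slightly more of the HBsAg, with HBeAg unchanged. Around 20, expect the loss to depend on dose. Around 10, expect none.

Second, prepare the missing control with the same length, strandedness, backbone, dose and PEI-to-DNA mass ratio as your treatment. A scramble is suitable for measuring the background, though it won't eliminate it. A spare plasmid is unsuitable because its complexes lack the effect.

Third, titrate treatment and control side by side. With longer oligos the background may barely change as you reduce the dose.

Fourth, repeat the pair in another delivery reagent, using a fluorescent oligo to make sure DNA gets in. If that reagent leaves the control near untreated levels, adopt it.

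Fifth, calculate specific knockdown = 1 − T/C, with T the targeting signal and C the matched control signal. For illustration, readings of 25% and 50% of untreated mean 50% specific knockdown, where the untreated comparison would suggest 75%. The formula treats the effects as multiplicative, so publish both readings as well.

Sixth, assay viral RNA and HBeAg. A degrading oligo should lower its transcript against the matched control and work in both carriers. If only HBsAg falls, and only with PEI, suspect the complex. Neither good viability nor normal HBeAg proves specificity. HBeAg can also fall in some settings, including plasmid-based models, so verify its stability before dividing by it.

These expectations come mainly from a single producer line and aren't established for linear PEI, siRNA or modified backbones. Your matched control will tell you what applies in your cells.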